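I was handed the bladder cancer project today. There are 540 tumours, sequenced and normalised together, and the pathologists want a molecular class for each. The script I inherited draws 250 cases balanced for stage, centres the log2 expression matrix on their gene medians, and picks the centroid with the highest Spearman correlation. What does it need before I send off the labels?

My worry is the borderline cases, which can change class with the draw even when it is large and balanced. I'll treat the script's labels as provisional. Across all 540 tumours, I'll average each gene within each class, then average those class means equally so that common classes cannot dominate. I'll subtract that from the uncentred log2 matrix and assign classes afresh.

For breast subtyping, this shrinks disagreement from around one call in twenty to one in a hundred. Bladder may differ, so I'll repeat everything with ten seeds and compare labels pairwise.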